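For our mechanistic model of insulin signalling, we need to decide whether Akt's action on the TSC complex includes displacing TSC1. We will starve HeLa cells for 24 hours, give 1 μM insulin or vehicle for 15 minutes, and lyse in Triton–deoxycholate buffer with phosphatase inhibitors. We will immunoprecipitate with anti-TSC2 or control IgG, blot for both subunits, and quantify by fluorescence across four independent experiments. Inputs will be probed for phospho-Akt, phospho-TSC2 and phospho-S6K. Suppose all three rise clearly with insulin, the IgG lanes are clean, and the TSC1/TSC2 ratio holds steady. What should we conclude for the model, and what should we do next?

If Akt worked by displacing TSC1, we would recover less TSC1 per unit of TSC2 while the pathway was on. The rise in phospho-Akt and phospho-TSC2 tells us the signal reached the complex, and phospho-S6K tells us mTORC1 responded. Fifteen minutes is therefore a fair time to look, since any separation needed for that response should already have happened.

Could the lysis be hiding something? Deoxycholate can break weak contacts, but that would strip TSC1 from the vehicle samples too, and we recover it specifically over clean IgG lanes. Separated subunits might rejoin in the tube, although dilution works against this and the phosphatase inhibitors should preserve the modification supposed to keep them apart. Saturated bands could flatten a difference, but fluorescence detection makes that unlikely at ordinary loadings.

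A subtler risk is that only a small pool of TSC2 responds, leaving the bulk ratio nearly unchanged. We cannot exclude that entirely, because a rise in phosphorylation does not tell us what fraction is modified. So we should ask which molecules would show the effect, and what share of our precipitate they make up. Anti-TSC2 collects complexes whether or not Akt is touching them. If TSC1 leaves while Akt is bound and returns afterwards, the bulk signal falls only by the bound fraction multiplied by the proportion displaced. Enzymes often occupy very little of their substrate at once, even under full stimulation, so that product could lie far below blot noise.

The steady ratio would therefore rule out wholesale separation while leaving our mechanistic question undecided, and the dissociation step should stay as a candidate. The next experiment is to change the bait to a pan-Akt antibody, which captures the kinase in both conditions, and compare TSC1/TSC2 in those eluates with and without insulin. Recovery may be low, so we will scale up the lysate and require bands clearly above IgG. Less TSC1 alongside unchanged TSC2 per Akt would favour displacement, although it would not show how much that pool contributes to mTORC1 activation.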